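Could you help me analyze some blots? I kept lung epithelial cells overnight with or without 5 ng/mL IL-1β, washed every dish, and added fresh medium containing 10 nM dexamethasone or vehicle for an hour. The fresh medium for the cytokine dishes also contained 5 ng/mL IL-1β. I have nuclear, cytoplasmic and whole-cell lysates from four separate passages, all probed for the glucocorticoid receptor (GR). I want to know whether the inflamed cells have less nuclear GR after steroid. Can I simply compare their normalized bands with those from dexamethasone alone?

Yes, that comparison is right. A wash causes trouble when the cells go on to meet the steroid without the cytokine, since the effect of a night in IL-1β may be undetectable after just an hour away from it. You put IL-1β back at the same concentration, so your cells had both the prior exposure and the ongoing stimulus. You can analyze the blots as you intended.

1. Check the fractions with a nuclear marker such as lamin B1 and a cytoplasmic marker such as tubulin. Cross-contamination should be low and similar among treatments.
2. Choose unsaturated exposures, subtract local background, and divide each GR band by the loading signal for its lane.
3. Make sure that steroid alone increased nuclear GR over vehicle, and see whether IL-1β alone changed the baseline.
4. Within each passage, divide normalized nuclear GR from the cytokine-plus-steroid dish by that from the steroid-only dish on the same blot, and multiply by 100.
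5. Plot all four percentages. Run a paired test on the logarithms of the normalized band values, and report the average ratio with its confidence interval.
6. Repeat the calculation for the cytoplasmic and whole-cell samples. If nuclear GR falls without a cytoplasmic gain, and total GR is also lower, receptor loss may be contributing.
7. If you find a reduction, follow it with an IL-1β dose series, and check that IL-1 receptor antagonist at 1 µg/mL reverses it.

A drop of around 30% would be plausible for your exposure. Treat that as a loose guide, because support for it is limited and blots need not give the same size as imaging. If your interval is too broad to distinguish that drop from no change, use the observed variation to plan a larger repeat.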